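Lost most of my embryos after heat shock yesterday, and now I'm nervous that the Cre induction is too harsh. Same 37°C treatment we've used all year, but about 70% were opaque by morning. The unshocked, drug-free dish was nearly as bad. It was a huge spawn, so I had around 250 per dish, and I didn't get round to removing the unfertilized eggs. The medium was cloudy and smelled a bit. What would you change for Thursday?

Overcrowding and rotting eggs almost certainly fouled the water. Your untreated dish died too, so leave the Cre induction as it is.

On Thursday, rinse the eggs well and split them into about 50 per 90 mm dish, with 30 to 40 mL of fresh E3. Remove unfertilized eggs at around 4 hours, then clear out dead ones that evening and each morning. Change the medium daily and after heat shock, replacing the drug if treatment is ongoing. If the spawn is huge, keep only what you can look after.

Keep the untreated control and separate the clutches. If one uncrowded clutch still dies, suspect egg quality and use other parents. If they all die, remake the E3 and check that the incubator really is at 28.5°C.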